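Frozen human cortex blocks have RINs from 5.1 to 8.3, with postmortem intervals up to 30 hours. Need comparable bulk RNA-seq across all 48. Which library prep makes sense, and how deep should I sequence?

Use stranded total RNA libraries with ribosomal depletion for all 48, and sequence to about 50 million read pairs each at 2 × 100 bp. Poly(A) selection would give a 3′ bias that varies with RIN. Illumina Stranded Total RNA with Ribo-Zero Plus and KAPA RNA HyperPrep with RiboErase are both suitable.

1. Dissect consistently, keeping the tissue frozen. Variation in white matter content can overwhelm the biology you want.

2. Extract everything by one method and include DNase, because genomic DNA carries through into depleted libraries.

3. Measure DV200, the percentage of RNA longer than 200 nucleotides. Above 70% is good and 50 to 70% is usually fine. Below that, I'd re-extract if tissue allows. I wouldn't exclude on postmortem interval alone, as it predicts quality poorly.

4. Use the same input throughout, ideally 200 to 500 ng, with the same PCR cycle number and unique dual indexes. Pilot a few samples spanning your RIN range to choose one fragmentation time, shortening it for the worst samples only if their inserts are too small.

5. Balance extraction and library batches for group, RIN, sex and age. Pool all libraries across all lanes, ideally after a shallow run to check balance and residual rRNA.

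6. Include RIN and batch in the model, along with age and sex, and check the effects of postmortem interval and tissue pH. If quality differs between groups, consider qSVA, which was developed for degradation confounding in postmortem brain.

Expect many intronic reads, often around half in brain, which is why I wouldn't go below about 40 million pairs. For splicing or scarce transcripts, aim for 80 to 100 million.

If money is tight and you only need gene counts, a 3′ method such as QuantSeq at 10 to 20 million reads tolerates degradation reasonably well, but loses isoform information. Exome capture is the better fallback if many samples have DV200 near 30%, provided you use it for all 48.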